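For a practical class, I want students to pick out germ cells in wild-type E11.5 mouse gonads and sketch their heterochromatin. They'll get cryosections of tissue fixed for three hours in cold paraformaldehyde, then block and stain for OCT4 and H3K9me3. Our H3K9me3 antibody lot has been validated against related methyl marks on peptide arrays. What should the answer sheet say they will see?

Cross-reaction is the customary worry with histone antibodies, but your arrays address that.

The exercise also invites students to read brightness as abundance across two cell types. Where cells respond unequally to preparation, the same stain can be faithful in one and misleading in the next.

Your class may well draw vivid somatic foci beside nearly empty germ cells, and learn, wrongly, that the mark has gone.

E11.5 germ cells retain pericentric H3K9me3, somewhat reduced, but routine fixation can leave it almost invisible. A change in epitope availability may be responsible. The signal is preserved by fixing more, and cryosections need no antigen retrieval. Before handing out the slides, wash them, post-fix in 4% paraformaldehyde for 30 minutes at 37 °C, and rinse in PBS. Ten minutes on the bench won't suffice. Write "present in both, somewhat weaker in germ cells" on the sheet, and confirm that difference beforehand in nuclear spreads from fresh gonads.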